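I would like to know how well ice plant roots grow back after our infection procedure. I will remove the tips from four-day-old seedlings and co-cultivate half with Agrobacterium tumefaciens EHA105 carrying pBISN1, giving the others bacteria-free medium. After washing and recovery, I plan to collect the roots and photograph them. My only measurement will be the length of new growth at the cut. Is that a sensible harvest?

Collect the roots as you propose, at the same time after cutting in both groups. Photograph them beside a scale and measure new growth from the cut in the same way throughout.

Root sampling misleads when the aim is to detect the transgene. In seedlings of this age given EHA105 with pBISN1, tip removal raises the GUS staining rate, yet color appears mainly in cotyledons and not in roots. You are reading no transgene signal, and the growth you care about occurs in the root itself. Go ahead and compare regrowth between your two groups.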